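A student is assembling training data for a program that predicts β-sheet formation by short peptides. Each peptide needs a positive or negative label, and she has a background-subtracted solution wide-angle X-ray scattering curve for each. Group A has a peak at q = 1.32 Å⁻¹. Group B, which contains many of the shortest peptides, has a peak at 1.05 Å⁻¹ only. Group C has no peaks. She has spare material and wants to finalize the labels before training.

Labeling only group A positive could teach the program, wrongly, that short peptides cannot form β-sheets.

**Question 1. Why is group B not automatically negative?**

From d = 2π/q, A has a 4.8 Å spacing and B has a 6.0 Å spacing. Reflections depend on the whole lattice, so differently packed β-sheets can lack the strand peak. B's peak may represent sheet stacking, despite lying below the customary 8–12 Å.

**Question 2. How should she decide the labels?**

She should leave B and C unlabeled until she has amide I infrared spectra in D₂O, with trifluoroacetate removed and concentration, acidity, counterion and age matched to the scattering samples. A strong, narrow band near 1620 cm⁻¹, plus fibrils by cryo-electron microscopy and small-angle scattering, earns a positive label. No band, no fibrils and negligible scattering justify a negative one.

**Question 3. Could she simply count every 6 Å peak as positive?**

No, because other conformations might produce it. The stacking assignment rests on analogy with few peptide families, and testing it requires diffraction from aligned samples.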